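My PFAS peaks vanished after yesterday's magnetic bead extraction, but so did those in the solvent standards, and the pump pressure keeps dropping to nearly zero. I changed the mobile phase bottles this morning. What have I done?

You've most likely let air into the pump while changing bottles, and it has lost its prime. That explains both the pressure and the missing standards, so your extracts are probably fine.

Stop the sequence and check that each line is in the correct bottle, with its inlet filter submerged and the cap able to vent. Open the purge valve and purge each channel for about five minutes at the manufacturer's priming rate, typically 3 to 5 mL/min, until the flow is steady and free of bubbles. If nothing comes through, draw solvent through with a syringe. Then return to your normal flow and close the valve.

If it purges well but won't build pressure, check that the purge valve is fully shut and look for a leaking fitting. If the pressure still swings, suspect a stuck check valve or trapped bubble. Flush that channel with water and then isopropanol, with the purge valve open, and clean or replace the check valve if that fails.

Once the pressure is back to normal, equilibrate for 15 minutes and inject a blank and a mid-level standard. If peaks are still missing, confirm that A and B aren't swapped and were made correctly. Meanwhile, recap any pierced vials and refrigerate the extracts so they don't evaporate.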